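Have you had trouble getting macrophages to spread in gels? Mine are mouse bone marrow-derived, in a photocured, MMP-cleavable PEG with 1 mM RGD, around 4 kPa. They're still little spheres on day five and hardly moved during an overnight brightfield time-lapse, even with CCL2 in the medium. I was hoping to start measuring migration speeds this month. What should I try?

Round, stationary macrophages are common in PEG, and your gel is most likely too tight. Its mesh is nanometres wide, so cells must digest every step of their path. I'd aim for 0.5 to 1 kPa by lowering the polymer content or crosslinking, keeping RGD constant. Check your crosslinker too, because the standard collagen-derived peptide is cleaved slowly, and a faster-degrading version may help.

The next suspect is the stimulus. CCL2 mixed into the medium gives no lasting gradient, and mature bone marrow macrophages often respond weakly because CCR2 falls with differentiation. Keep M-CSF at about 20 ng/mL throughout, since it supports spreading and survival, and try around 10 nM C5a from one side for chemotaxis. Adhesion is less likely to be limiting at 1 mM RGD, so save 2 mM for a later round.

Run a live/dead stain on your current gels first, because dead cells also look like little spheres in brightfield. If many are dead, check the M-CSF supply and reduce the light dose. Otherwise, compare cells inside your current gel, inside a softer one, on top of the current gel, and in 1.5 to 2 mg/mL collagen I. Spreading on top but not inside points to confinement, while failure to attach on top points to the RGD. If they won't move even in collagen, look at the cells, medium and stage conditions.

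For tracking, label lightly with a cytoplasmic dye and take z-stacks every 5 to 10 minutes at 37°C with CO2. Embed a few beads to correct drift, and exclude cells near the glass, which may be crawling in 2D. Judge success by displacement, as macrophages can migrate while fairly round.

To get speeds this month, I'd start measuring in collagen while you tune the PEG. If the project requires PEG and softening fails, annealed PEG microgels provide pores that cells can crawl through, though they take longer to set up.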